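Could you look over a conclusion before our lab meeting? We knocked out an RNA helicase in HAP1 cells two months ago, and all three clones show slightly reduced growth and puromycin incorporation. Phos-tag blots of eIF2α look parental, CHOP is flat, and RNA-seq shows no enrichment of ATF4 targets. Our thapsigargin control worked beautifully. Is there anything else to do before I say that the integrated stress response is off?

Yes, measure ATF4 translation. Weak, chronic activation can escape all those assays, and thapsigargin validates them only for large responses.

1. Transduce every line with a red reporter controlled by ATF4's upstream open reading frames, plus GFP on a separate, identical promoter.
2. Give vehicle or ISRIB, starting at 500 nM for 24 hours, and run flow cytometry on four separate days.
3. Divide each median per-cell red/GFP ratio by the same-day parental vehicle value.

Call the response active if the clones consistently exceed 1, falling GFP does not explain it, and both ISRIB and helicase re-expression reverse the rise.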